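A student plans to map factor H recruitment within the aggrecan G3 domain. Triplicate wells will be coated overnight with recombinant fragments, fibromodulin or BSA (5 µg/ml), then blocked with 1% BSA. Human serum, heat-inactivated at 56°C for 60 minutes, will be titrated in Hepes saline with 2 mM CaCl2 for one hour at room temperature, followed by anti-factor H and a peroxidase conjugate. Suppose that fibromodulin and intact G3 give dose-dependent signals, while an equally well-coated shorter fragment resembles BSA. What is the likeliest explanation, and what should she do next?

A plate binding assay is simplest with a purified ligand, because it assumes that whatever is detected has bound the coating itself. Serum brings other proteins, so the question is whether any of them could supply the link.

The obvious candidate is C3b. If G3 activated complement, deposited C3b would capture factor H and mimic direct binding. That requires working convertases, though, and an hour at 56°C inactivates C1, C2 and factor B while leaving factor H largely able to bind. Her buffer also has no added magnesium, which convertase assembly needs. Enough deposition to explain a clear signal is therefore very unlikely. Bridging by another serum protein remains possible, but nothing here points to it, and purified factor H would settle it easily.

The assay also assumes that the shorter fragment remains folded and accessible on plastic. Equal coating removes the most likely trivial explanation for its negative result, although it doesn't prove correct folding. These are compact, disulfide-bonded modules, and the calcium in the buffer supports the lectin domain, so a fragment cut at domain boundaries should ordinarily behave. Fibromodulin, a known factor H ligand, shows that the heated serum and detection reagents work.

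The likeliest explanation is that intact G3 recruits factor H and that binding depends on the region missing from the shorter fragment, either because it holds the site or because it forms part of one spanning adjacent domains. She should go ahead with the mapping by testing the missing region alone, alongside a construct that restores it to the shorter fragment. Titrating purified factor H over the same panel would confirm that binding is direct and exclude antibody recognition of factor H-related proteins. Competition with soluble G3 would then show that the site also exists off the plastic.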